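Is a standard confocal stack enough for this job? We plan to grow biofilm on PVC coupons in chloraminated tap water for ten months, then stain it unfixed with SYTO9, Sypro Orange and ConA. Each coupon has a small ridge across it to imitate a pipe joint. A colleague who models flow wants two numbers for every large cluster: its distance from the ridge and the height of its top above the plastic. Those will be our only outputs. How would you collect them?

Yes, standard stacks will do.

There is a known difficulty with this kind of sample, from one chloraminated supply. Large clusters can appear hollow, and their biovolume can fail to reflect high cell counts and ATP. Someone asking whether the attached population was growing would need to split the coupons and measure those directly. You only want positions and top heights, however. Both come from the upper surface of a cluster, which is visible whether its core is bright or dark.

I would proceed as follows.

1. Mark the flow direction on each coupon as you remove it, and keep the surface wet so that the clusters hold their shape.
2. Stain for the usual 10–20 minutes, rinse gently, and mount the coupon flat under liquid.
3. Stain and image a sterile coupon identically. Bare PVC gives a signal after staining, and this blank helps you recognise the plastic and exclude the glowing bottom slices when outlining clusters.
4. Record the stage coordinates of the ridge, then tile fields on both sides of it. Use a water-immersion objective to limit distortion of vertical distances.
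5. Run each stack from the PVC to clear liquid above the tallest cluster, so that no summit is cut off.
6. Outline each cluster in a projection, and measure from the centre of its outline to the ridge.
7. Find its highest stained slice, using the same threshold rule throughout. Top height is the z position of that slice minus the z position of the neighbouring PVC surface.

Label the result as height when you hand it over, since height tracks intact counts poorly and does not track ATP. You have no need for stronger dye or cell recovery here. Keep the coupons whole and image them as planned.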